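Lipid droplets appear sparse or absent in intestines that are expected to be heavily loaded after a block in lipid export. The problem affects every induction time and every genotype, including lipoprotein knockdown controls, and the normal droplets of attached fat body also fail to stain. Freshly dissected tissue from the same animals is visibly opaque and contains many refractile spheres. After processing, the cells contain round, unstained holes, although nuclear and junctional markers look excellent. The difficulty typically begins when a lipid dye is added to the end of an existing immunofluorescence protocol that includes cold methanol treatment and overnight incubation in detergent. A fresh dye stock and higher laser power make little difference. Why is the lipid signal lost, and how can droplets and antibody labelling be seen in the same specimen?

The methanol and prolonged detergent treatment are extracting the lipid. The round holes are where droplets used to be, and the blank fat body confirms a processing problem. Aldehyde fixation with gentle permeabilisation usually preserves both signals.

1. Fix fresh tissue in 4% methanol-free formaldehyde in PBS for 20 to 30 minutes, and omit all alcohol steps.
2. Block and permeabilise for 30 minutes in PBS with 0.05 to 0.1% saponin and 1% BSA.
3. Incubate with primary antibody overnight at 4°C and secondary for two hours at room temperature. Keep saponin in both, because its effect is reversible.
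4. Wash in PBS and stain for 30 minutes with BODIPY 493/503 at 1 µg/ml. It suits multicolour work better than Nile red, which has broad emission.
5. Mount in an aqueous, non-hardening medium with a spacer, and image within a day or two.

On the first attempt, stain a few guts straight after fixation, and keep fat body attached throughout as a positive control. If only the fully processed guts lose droplets, reduce the saponin concentration or exposure.

Nuclear antigens may need ten minutes in 0.1% Triton X-100, which droplets usually tolerate. If an antibody strictly requires methanol, use a fluorescently tagged version of its target, or image the droplets first, then immunostain and relocate the same region.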